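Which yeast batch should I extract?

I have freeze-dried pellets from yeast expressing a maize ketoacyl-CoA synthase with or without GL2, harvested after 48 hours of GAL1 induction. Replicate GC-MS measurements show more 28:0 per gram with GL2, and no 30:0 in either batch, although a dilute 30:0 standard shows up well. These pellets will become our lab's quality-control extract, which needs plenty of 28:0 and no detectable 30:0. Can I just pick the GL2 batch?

A yeast fatty acid profile records what the cells made under one particular promoter, medium, culture time and host. That causes trouble when someone uses it to claim that an accessory protein cannot extend chains. Maize pairs that stop at 28:0 after galactose induction can reach 30:0 with GPD on glucose for 72 hours, so such a claim would need that repeat in a wild-type diploid.

You, however, are extracting the very pellets you measured. What the strain might make in another flask has no bearing on their contents. So yes, pick the GL2 batch.

Mix the dried material thoroughly, then extract and derivatize it by the procedure you used for the test samples. Pool the extract and measure a few aliquots against an internal standard. Run a blank and your dilute 30:0 standard alongside, checking that 30:0 remains undetectable at the final working concentration. Store sealed aliquots in the freezer, labeled with the 28:0 concentration and the 30:0 detection limit. You need no new constructs or cultures.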